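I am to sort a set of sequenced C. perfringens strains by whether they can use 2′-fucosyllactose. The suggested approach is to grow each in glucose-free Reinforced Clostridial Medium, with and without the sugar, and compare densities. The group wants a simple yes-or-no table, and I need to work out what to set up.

That broth could give me false noes, because strains that look inactive there consume this sugar in yeast-Casitone. I need that medium, plus evidence that the sugar disappears.

For any remaining negatives, a GH95 fucosidase gene alone won't send me through more broths. I'll check for a secretion signal and a fucosyllactose transporter, and mainly pursue intact genes with either.

I'll set up 48 h yeast-Casitone cultures with and without 1% sugar, add uninoculated and known-user controls, and run thin-layer chromatography on the supernatants before filling in the table.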